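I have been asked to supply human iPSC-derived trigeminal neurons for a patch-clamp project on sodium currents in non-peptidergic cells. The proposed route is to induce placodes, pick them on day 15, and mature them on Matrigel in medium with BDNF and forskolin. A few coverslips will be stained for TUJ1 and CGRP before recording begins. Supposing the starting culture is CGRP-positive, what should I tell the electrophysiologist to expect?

I should tell her to expect TUJ1-positive neurons with little CGRP. Expression largely disappears soon after placodes are picked away from the flat cells, and a positive stain on day 15 does not change that.

This would be a serious problem if she wanted to measure CGRP release, and in that case I would replate the whole culture. But her project is about non-peptidergic cells, which are exactly what picking gives. Keeping the surrounding cells would leave most neurons expressing CGRP and would work against her aim.

The proposed substrate and medium also suit the job. Matrigel with forskolin reduces apoptosis in picked placodes relative to polyornithine/laminin, and it does not preserve their CGRP.

When I stain, I will include some fixed day 15 material as a positive control, so that I can tell faint CGRP from a failed antibody. If that control works and the mature neurons are mostly negative, the batch is what she ordered. I will pick the placodes as proposed.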